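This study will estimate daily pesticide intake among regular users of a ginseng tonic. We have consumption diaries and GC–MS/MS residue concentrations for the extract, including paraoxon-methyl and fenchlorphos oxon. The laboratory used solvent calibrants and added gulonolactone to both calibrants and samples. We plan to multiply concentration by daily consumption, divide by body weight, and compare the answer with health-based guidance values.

Intake of these two oxons could be underestimated by about half. Despite the enhancement expected of oxons, gulonolactone combined with herbal matrix may suppress them while improving other pesticides. Before modelling, we will divide the background-subtracted response of spiked, cleaned extract by that of an equivalent solvent standard, with and without protectant. If the ratio is low, we will requantify by standard addition, verified with an independent spike. Meanwhile, a provisional scenario will double only these two concentrations. That factor rests on a single matrix and will not enter final estimates.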